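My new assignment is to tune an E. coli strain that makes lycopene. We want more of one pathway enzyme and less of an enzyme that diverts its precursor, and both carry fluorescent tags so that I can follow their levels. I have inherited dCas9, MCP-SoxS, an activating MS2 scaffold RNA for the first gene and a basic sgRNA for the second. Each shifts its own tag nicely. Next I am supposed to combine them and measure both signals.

I should not just put these together. The basic sgRNA would probably grab dCas9 ahead of the scaffold RNA, costing me much of the boost regardless of what it targets. I will give the knockdown guide that same MS2 scaffold and aim it downstream of its promoter, where it should repress even though SoxS comes along. Other people's experience is mixed, so I need my own check. The knockdown tag must still fade, and inducing a version with no target must leave the boosted tag as bright as before.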